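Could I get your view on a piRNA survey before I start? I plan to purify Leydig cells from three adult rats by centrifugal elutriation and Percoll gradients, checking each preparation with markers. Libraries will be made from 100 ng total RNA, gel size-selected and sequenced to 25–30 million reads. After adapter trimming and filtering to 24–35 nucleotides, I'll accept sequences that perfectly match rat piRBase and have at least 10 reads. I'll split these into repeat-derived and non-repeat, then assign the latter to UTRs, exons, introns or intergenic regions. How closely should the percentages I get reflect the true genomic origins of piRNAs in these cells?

The depth sounds ample, so I'm mostly wondering what those accepted reads will be. A length of 24–35 nucleotides and a piRBase match don't establish that an RNA is bound to a PIWI protein. The database includes sequences that are also fragments of tRNAs, rRNAs, snoRNAs and other abundant transcripts, and these readily pass a ten-read threshold. In somatic cells, where real piRNAs are probably scarce, such fragments could dominate and inflate whichever categories contain their parent genes.

Then there's the source tissue. Adult spermatocytes and round spermatids are so rich in piRNAs that even a few percent carryover could outweigh a Leydig signal while your markers still look good. That would push the profile towards non-repeat, intergenic pachytene clusters. Meanwhile, any Leydig-specific piRNAs absent from the database would be discarded. All three rats would share these biases, so agreement wouldn't reassure me.

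I'd remove structural RNA matches first, look for a 5′ uridine bias and genomic clustering, and compare against purified germ cells while measuring Ddx4 and Piwil1 in your preparations. Periodate treatment would enrich for 2′-O-methylated RNAs, and PIWI immunoprecipitation would test binding, although neither excludes germ cell carryover.

As planned, the percentages could be far from the true origins of Leydig piRNAs. They would describe piRBase-matching small RNAs in your preparations.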